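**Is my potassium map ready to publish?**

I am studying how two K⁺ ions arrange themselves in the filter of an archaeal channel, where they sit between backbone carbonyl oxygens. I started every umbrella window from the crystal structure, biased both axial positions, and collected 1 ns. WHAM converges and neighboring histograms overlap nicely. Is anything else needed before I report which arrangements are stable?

Yes, look behind the filter. A side chain that never meets potassium can still influence where its own carbonyl points. If it rotates only now and then, your windows sample its rotamers in accidental proportions, and a stable arrangement can disappear. Position histograms cannot show this. Nor does a crystal start protect you, since the favored rotamer may shift with loading.

Graph every filter residue's side-chain dihedrals window by window. If they all interconvert frequently, keep your map. For one that jumps rarely or tracks loading, do two things.

First, redo the whole map for each rotamer, using a dihedral restraint just strong enough to stop jumps. Ion windows 0.5 Å apart at 20 kcal/mol/Å² are workable. Give each set its own WHAM run.

Second, scan the dihedral in 10° steps at each fixed loading, starting from each rotamer. Scans that disagree need more sampling.

Label each map with its rotamer, and remember that their zeros are unrelated. The evidence for this effect comes mainly from simulations of one chloride exchanger, so let your own traces decide.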